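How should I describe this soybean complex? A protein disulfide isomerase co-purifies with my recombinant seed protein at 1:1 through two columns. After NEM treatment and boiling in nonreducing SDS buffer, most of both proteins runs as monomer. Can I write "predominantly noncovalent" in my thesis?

Not yet. The isomerase's second, resolving active-site cysteine can apparently stay buried during NEM treatment, then cut the intermolecular disulfide upon unfolding. You could lose most of the linkage, however much NEM you add. Change that cysteine to alanine, testing each active site separately, and run the complexes beside wild type. A much stronger linked band at the same position points to loss during preparation. Report your wild-type value as a lower bound, with the 1:1 ratio and the mutant value, which may overstate linkage by stabilizing a transient bond.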